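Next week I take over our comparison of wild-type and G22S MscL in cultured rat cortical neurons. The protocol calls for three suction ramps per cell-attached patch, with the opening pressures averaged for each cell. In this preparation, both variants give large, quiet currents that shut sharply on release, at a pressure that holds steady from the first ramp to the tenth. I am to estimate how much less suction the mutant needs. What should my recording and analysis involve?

I should keep the three ramps and average them as written. The thing that would stop me is a mixture of response types. Cell-attached MscL patches can give partial responses, little bursts of current whose threshold is nearly the same in both variants. Averaged in with full responses, they can obscure the mutant's advantage. They are also thought to favor the early cycles, on no more than casual evidence, which would make a short protocol risky.

But large, quiet currents with sharp closure are full responses, and ours are there from ramp one with no slide afterward. Three ramps are therefore three readings of the same quantity. Extra cycling would take time without uncovering a different threshold.

Here is how I'll run it.

1. I'll have the cultures coded and interleave the variants on each recording day, so that neither my expectations nor the day favors one.
2. I'll keep pipette size, holding potential and ramp speed consistent, because I want the channel to be the only systematic difference.
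3. I'll apply three identical ramps to each patch, going no higher than 150 mmHg, and glance over every trace as I check the seal.
4. I'll read the opening pressure with one fixed criterion and average the three values into a single number for that cell.
5. I'll log any patch that breaks or fails to respond, and report those counts for each variant.
6. I'll compare the groups with cells as replicates and give the difference with its confidence interval.

For full responses, I expect G22S to need somewhere around 50 mmHg less suction, though I'll report whatever the recordings give. Nothing in this preparation calls for a longer protocol or a separate sorting stage, so I'll start on Monday with the existing one.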